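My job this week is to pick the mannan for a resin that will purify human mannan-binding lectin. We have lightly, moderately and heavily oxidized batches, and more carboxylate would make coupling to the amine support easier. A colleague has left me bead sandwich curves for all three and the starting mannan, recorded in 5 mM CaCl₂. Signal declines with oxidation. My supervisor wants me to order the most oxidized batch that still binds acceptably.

The order depends on where I draw the cutoff, and these curves could make me reject a usable batch. At 5 mM calcium, this lectin can make carboxylated mannan look worse than it does at 30 mM and above. A huge excess of calcium over carboxylate gives no protection against that. I expect only partial recovery, and there is no established factor I could apply to the existing data.

Before ordering, I will rerun all four materials at 5, 30 and 100 mM CaCl₂, with separate blanks and the same calcium in capture, wash and detection solutions. Each batch gets a ratio at each level: its concentration over the starting mannan's concentration at matched, unsaturated, blank-subtracted signal. I will check that the starting mannan's curve stays put, then judge the batches at the lowest calcium where their ratios level off, adding points if needed.

If a batch passes only in high calcium, the loading buffer becomes part of my recommendation. Sandwich signal mixes capture with detection, so I will confirm the choice on a small column.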